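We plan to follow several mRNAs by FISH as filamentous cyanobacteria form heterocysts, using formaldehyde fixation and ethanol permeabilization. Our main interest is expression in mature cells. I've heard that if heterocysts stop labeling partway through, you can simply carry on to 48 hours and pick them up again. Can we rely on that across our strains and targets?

A cell lights up only when it holds the RNA and lets the probe in, so darkness alone cannot establish that expression has ended. For cox2 in ethanol-permeabilized Anabaena PCC 7120, heterocysts label until about 20 hours after step-down and are blank at 24. Stop there and you miss the labeling at 48 hours, which includes fully mature-looking cells.

You can plan on that return for that combination. For yours, it is a reasonable thing to try, with no assurance about the hour or the outcome. Exclusion by the new envelope is the best guess for the blank. The return might reflect older envelopes becoming porous, or perhaps younger cells whose walls look finished before they seal.

Run a pilot for each strain and target:

1. Sample one culture during 8–20 hours, including about 16, then near 24 and 48, regardless of blanks. Add intervening collections if you need to time a return.

2. After fixation, hold every sample in 70% ethanol for an hour at room temperature, 3–5 hours at 4°C and a final hour at room temperature. In the cox2 case this works before and after the blank without removing it. A shorter soak might serve equally well.

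3. Divide each sample among target probe, ribosomal RNA probe and no probe. When the ribosomal probe reaches vegetative cells but fails to label heterocysts, draw no conclusion about heterocyst expression.

4. Stage cells without consulting FISH. Dim chlorophyll suggests a proheterocyst, and a thick brightfield envelope as well marks a cell as mature. Apply those same criteria to late positives.

5. Test any apparent loss of transcript by RT-qPCR.

Take the pilots to at least 48 hours, and schedule the main experiment around the times when your mature heterocysts admit probe.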